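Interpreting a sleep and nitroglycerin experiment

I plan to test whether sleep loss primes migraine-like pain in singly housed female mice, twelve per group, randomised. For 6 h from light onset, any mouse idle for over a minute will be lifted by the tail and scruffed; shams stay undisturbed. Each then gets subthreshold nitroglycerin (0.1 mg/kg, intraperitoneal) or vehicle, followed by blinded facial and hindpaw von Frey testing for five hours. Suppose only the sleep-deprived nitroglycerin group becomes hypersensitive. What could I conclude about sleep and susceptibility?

You could conclude that the whole procedure increases susceptibility to nitroglycerin, but you could not attribute that to sleep loss.

Could the handling alone produce this pattern? It plausibly could. Tail lifting and scruffing are aversive, and mice in their rest phase may need dozens of interventions over six hours, while your shams receive none. That amounts to repeated brief restraint, and stress can itself sensitise mice to migraine triggers. It therefore affects only the deprived animals and pushes in the direction you observed. Normal thresholds in the deprived vehicle group would not settle the matter, because stress priming can stay hidden until a trigger is given. Randomisation and blinding cannot separate the two causes either.

Keep the mice awake more gently, using novel objects or fresh nesting material, and verify sleep loss, ideally by EEG. Add a group given the same number of lifts and scruffs while naturally awake. Sensitisation after gentle deprivation, with little after handling alone, would support a role for sleep.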